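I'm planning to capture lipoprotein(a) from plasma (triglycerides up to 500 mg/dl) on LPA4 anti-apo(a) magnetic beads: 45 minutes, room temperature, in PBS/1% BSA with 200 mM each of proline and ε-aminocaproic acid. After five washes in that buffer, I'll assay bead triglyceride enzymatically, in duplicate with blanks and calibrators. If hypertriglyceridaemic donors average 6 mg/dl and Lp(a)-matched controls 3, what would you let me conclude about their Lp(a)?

Measuring lipid on capture beads works most comfortably for Lp(a) cholesterol, where the target holds a fair share of the plasma total and a stray LDL carries about the same load as an Lp(a). Triglyceride is less forgiving. Your 3 mg/dl difference is roughly 1% of the extra plasma triglyceride in the high group, and one VLDL carries tens of times as much as an ordinary Lp(a).

Could particles lacking apo(a) therefore supply the difference? Five washes should make trapped plasma negligible, and BSA limits adsorption to the beads. The more credible route is noncovalent binding of triglyceride-rich lipoproteins to apo(a), but proline and ε-aminocaproic acid disrupt those interactions, and you have both at high concentration throughout. Some retention is possible, but enough to explain the whole difference seems unlikely. Buffer blanks won't measure it, whereas spiking control plasma with apo(a)-free VLDL would.

The other assumption is that everything bearing apo(a) is an LDL-sized particle. In hypertriglyceridaemia, some apo(a) can be covalently attached to larger, lighter apoB particles, which LPA4 will also capture. At an illustrative 150 nmol/l Lp(a), your values correspond to roughly 230 and 450 triglyceride molecules per particle. That rise could come from general enrichment through lipid exchange, or from a few percent of particles carrying a VLDL-sized load. Both are real apo(a)-associated triglyceride, but they describe different populations.

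I would let you conclude that the hypertriglyceridaemic donors carry about twice as much triglyceride in their apo(a)-containing lipoproteins. If matching was molar and capture similarly complete, that also means about twice as much per particle on average. To say that the typical Lp(a) particle is enriched, you would need to separate by size or density before capture.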